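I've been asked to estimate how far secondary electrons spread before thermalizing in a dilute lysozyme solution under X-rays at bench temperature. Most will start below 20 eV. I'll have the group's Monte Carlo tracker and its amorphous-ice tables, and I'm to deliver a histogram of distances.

Those elastic tables will spread electrons farther than radiolysis suggests, and a constant multiplier would leave low and high energies fitting badly. I'll start from liquid-derived elastic mean free paths with their matching angles. Labs' results vary, so I need to swap just the elastic input and test both against photoinjection distances, radiolysis distances and high-energy ranges. The effect is known for plain water, so I'll also check that solutes contribute little scattering. If ice passes all three, it stays. If it overshoots and liquid does better, my histogram uses liquid.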